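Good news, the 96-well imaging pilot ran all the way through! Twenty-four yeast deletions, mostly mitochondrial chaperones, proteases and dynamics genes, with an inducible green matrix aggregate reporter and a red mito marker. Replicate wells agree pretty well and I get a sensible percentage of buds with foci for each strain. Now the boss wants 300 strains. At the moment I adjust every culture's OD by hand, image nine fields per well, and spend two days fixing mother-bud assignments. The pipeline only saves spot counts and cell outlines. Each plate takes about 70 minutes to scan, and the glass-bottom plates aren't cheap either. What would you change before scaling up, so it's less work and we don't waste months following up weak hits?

Fix the mother-bud assignment first, because two days per plate will dominate the screen. Then spend one plate testing the whole revised workflow.

1. Automate pairing. Try a budding yeast tool such as Cell-ACDC or YeaZ for segmentation, and validate pairing against your corrected pilot. Score only small and medium buds with one clear neck, discard ambiguous pairs, and track exclusions by strain. If that fails, add calcofluor white to mark necks, imaging it last.
2. Save more measurements. Keep raw stacks, spot positions and intensities, bud size, total green signal, and mitochondrial content and shape for mother and bud. These separate altered inheritance from poor induction or buds lacking mitochondria.
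3. Stop adjusting ODs individually. Grow to saturation in 96-well plates, dilute with a multichannel to about OD 0.1, and allow two or three doublings before induction. Put slow growers on their own plate.
4. Subsample the pilot to see whether four or five fields preserve the ranking. Aim for 100 to 200 scorable buds per well. At 20% positive, that gives a standard error of three to four percentage points.
5. Check for drift over the 70 minutes by plotting scores against acquisition time. If they drift, stagger induction, or fix cells after confirming that both signals survive.
6. Run two independent rounds with different layouts, one well per strain, since duplicate wells miss day-to-day variation. With eight scattered wild-type wells and four of your strongest pilot mutant per plate, that is eight plates in total. Coat with concanavalin A so cells stay put.

Set hit criteria beforehand, for example a shift in both rounds of at least three standard deviations from same-plate wild type, and large enough to be worth studying. Compare buds of similar size whose mothers contain foci. Flag strains with mitochondrial nets, such as dnm1Δ, because nets can concentrate aggregates and make retention look normal or better, even after correcting for mitochondrial content. Judge those alongside dnm1Δ fzo1Δ, which lacks fission and fusion but stays tubular.

Before following anything up, check growth on glycerol, since many mitochondrial deletions lose mtDNA or import the reporter poorly. Include a rho0 control, then remake or complement your best ten hits.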